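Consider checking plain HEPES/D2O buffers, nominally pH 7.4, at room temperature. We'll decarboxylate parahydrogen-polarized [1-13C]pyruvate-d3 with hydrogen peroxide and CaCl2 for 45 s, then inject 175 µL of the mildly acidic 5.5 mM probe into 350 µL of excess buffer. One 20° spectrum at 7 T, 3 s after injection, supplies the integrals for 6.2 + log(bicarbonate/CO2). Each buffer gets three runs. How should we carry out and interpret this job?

We can use this equation only if bicarbonate and CO2 have equilibrated in the buffer. Our mildly acidic probe arrives rich in CO2, whereas equilibrium at pH 7.4 requires about 16 times more bicarbonate than CO2. Uncatalysed hydration has a rate constant of roughly 0.04 per second at room temperature, giving a time constant of about 25 s, and it is slower in D2O. After 3 s, we will have moved only about a tenth of the way to equilibrium, or less. The earlier 45 s does not help, because it was spent at the probe's own pH.

Our spectrum will thus show far too much CO2, and the calculated pH could be low by a unit or more in all three runs. Waiting a couple of minutes would sacrifice most of the polarization.

We should add carbonic anhydrase to the buffer before injection, confirm with successive small-angle spectra that the ratio is steady, and calibrate against D2O standards. Without the enzyme, the reading mostly reflects the injected probe and cannot check our buffers.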